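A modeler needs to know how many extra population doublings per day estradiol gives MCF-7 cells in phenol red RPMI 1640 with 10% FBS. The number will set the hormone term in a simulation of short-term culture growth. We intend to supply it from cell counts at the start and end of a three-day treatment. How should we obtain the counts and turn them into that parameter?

Start with what a count contains. If a well begins with N0 cells and averages g doublings per day, it holds N0 × 2^(3g) cells after three days. Write g = b for vehicle and g = b + e for estradiol. The final counts V and E then satisfy E/V = 2^(3e), so

e = log2(E/V) / 3.

The baseline b cancels, but e still depends on the medium the cells experience. MCF-7 cells release something into unchanged medium that raises b and reduces e. Dividing by vehicle cannot restore growth stimulation that never happened. A single dose can thus hand the modeler a hormone term near zero, easily misread as saturation by background estrogen.

Could we compensate with more estradiol? Higher doses and daily re-dosing do not help in unchanged medium. We must remove the medium that carries the released material. Doing so also lowers b, so the cancellation holds only if vehicle wells get the same changes. The procedure follows:

1. Seed 12-well plates at about 10,000 cells/mL, including spare wells for a starting count.
2. One day later, count the spare wells to obtain N0. Completely replace the medium in the others, adding about 1.1 nM estradiol or vehicle.
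3. Replace all medium and treatment again after one and two days.
4. Count E and V three days after the first treatment.
5. Calculate e as above, and b = log2(V/N0) / 3.

The resulting e describes added estradiol over a few days in ordinary serum. It is not the total contribution of estrogen, since background estrogen may still support part of b. Give the modeler b and e from the same daily replaced plates, labeled with that schedule, and use that e as the hormone term.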